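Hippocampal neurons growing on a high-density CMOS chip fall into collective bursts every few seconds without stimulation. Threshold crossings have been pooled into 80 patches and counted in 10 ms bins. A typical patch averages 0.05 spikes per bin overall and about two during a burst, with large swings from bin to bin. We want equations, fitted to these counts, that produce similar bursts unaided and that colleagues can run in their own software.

Fit a saturating, coupled model with negative-binomial counts, and keep that distribution wherever the model runs, because its noise appears to stop bursts. Each piece follows from how the counts arise.

1. Spikes excite other neurons, so define each patch's drive H as a bias plus filtered spikes from other patches, minus adaptation.
2. Firing has a ceiling, so write the mean count as λ = λmax/(1 + exp(−H))^γ, fitting λmax and γ.
3. Firing tires cells. In place of self-history filters, update c ← c(1 − dt/τ) + S·dt/τ, for count S and bin width dt, with about five fitted timescales τ and gains shared across patches.
4. Pooled spikes arrive in clumps. Represent this by drawing g from Gamma(shape r, scale 1/r), independently per patch and bin, then S from Poisson(gλ). Fix r near the count dividing quiet from bursting. Five times the median patch's mean suggests 0.25.
5. Averaging over g gives the negative binomial, whose likelihood you maximize. Its variance is λ + λ²/r, and its probability of zero is (1 + λ/r)^(−r).

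The variance thus exceeds Poisson's by the factor 1 + λ/r. This is at most about 1.2 between bursts, offering little help with ignition, but nine at λ = 2. There, 58% of bins are empty, against 14% for Poisson. Saturation makes the unusually large counts nearly useless, whereas consecutive zeros withdraw the excitation sustaining the burst.

Hence Poisson sampling with unchanged parameters should leave bursts frequent and prolong them. Refitting under Poisson should instead make them very sparse, apparently because the new couplings cannot sustain high activity. Export step 4 along with the weights.

The algebra is exact, but evidence for the dynamics is limited and qualitative. Run both samplers freely, comparing burst durations, sizes, intervals and patch activation order with the recording.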